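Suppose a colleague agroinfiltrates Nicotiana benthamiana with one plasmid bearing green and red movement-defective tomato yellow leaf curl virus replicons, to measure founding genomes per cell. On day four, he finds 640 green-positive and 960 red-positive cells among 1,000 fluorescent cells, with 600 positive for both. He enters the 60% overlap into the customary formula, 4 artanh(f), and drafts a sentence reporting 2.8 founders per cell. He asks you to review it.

Split the counts into three non-overlapping classes and recalculate. He has 40 green-only cells, 360 red-only cells and 600 doubles. His totals of 640 and 960 look only mildly uneven because both include the doubles, whereas the single-colour classes differ ninefold.

The green founder mean is ln(1 + doubles/red-only), or 0.98. The red mean is ln(1 + doubles/green-only), or 2.77. Together they give 3.75 founders per cell, of which about 26% are green.

His formula requires equal shares. Replicons on the same plasmid can depart far from that, although the cause is not known. Because imbalance reduces overlap, his 2.8 is only a lower bound, about a quarter below the revised figure.

He should do this calculation for three repeats and check whether the gap exceeds their scatter. The methods section should say that it assumes independent Poisson founders without spread, and that its accuracy against known founder numbers is unconfirmed.

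The sentence should be revised before it circulates. If the repeats agree, he should report about 3.8 founders per cell, together with the green share.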